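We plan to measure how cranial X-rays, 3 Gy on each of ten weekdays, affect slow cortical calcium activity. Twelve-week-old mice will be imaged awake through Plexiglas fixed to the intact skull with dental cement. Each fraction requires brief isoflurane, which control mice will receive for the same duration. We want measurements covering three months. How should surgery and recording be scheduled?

Repeated anesthesia is the obvious worry, but the controls receive it equally. Less obviously, part of the measuring apparatus could be treated along with the animal. Whenever an intervention disturbs the route by which a signal emerges, the source appears to have changed. In fly wings, excess TOR growth signalling lowers two standard indicators of the gene regulator Yorkie, possibly through a cell-death response, without detectably reducing Yorkie's transcriptional activity.

Here the source is the cortex and the route is the window. Added blur or background would shrink the fractional fluorescence change, imitating neuronal injury.

Such an X-ray course can indeed degrade an implanted Plexiglas and cement window, although the evidence is preliminary and the size and cause are unknown. A baseline precedes the damage and a sham escapes it, so neither corrects for it. Therefore irradiate with no window present, and let a randomized, age-matched unirradiated cohort replace the baseline. Implant both groups when scalp and weight allow; 7–14 days after the final fraction is reasonable but unvalidated. After recovery and a week of head-fixation training, image around days 28, 56 and 84, checking raw fluorescence and vessel sharpness at fixed settings.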